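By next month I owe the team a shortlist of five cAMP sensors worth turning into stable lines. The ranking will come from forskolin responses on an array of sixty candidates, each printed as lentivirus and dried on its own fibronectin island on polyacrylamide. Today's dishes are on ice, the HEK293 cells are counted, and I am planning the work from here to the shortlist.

Most people would begin by rinsing the array, then wash again after attachment. Either step may carry otherwise stationary vector between islands, blending responses and making my best sensor look ordinary. To protect the ranking, I will pipette cells gently onto the dry print, give them 30 motionless minutes at room temperature, and incubate them without changing the medium. Support for skipping washes is thin, so before ranking I will confirm that blank islands stay mostly dark and that cells sharing an island respond together.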